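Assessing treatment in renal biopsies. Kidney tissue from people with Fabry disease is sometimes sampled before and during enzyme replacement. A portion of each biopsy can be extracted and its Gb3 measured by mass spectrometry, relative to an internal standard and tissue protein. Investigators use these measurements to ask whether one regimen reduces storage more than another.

A total can conceal differences when part of it never changes. In Fabry mouse kidney, enzyme depletes non-hydroxylated Gb3, whereas species carrying one or two extra ceramide hydroxyls persist and create a floor. Whether human kidney shares this pattern needs verification.

Quantify the three classes separately in every biopsy and divide each by its pretreatment value. If only the non-hydroxylated class falls, compare regimens on that class, using a ratio of geometric means with a confidence interval. Present the hydroxylated classes beside it, because they remain part of the patient's storage burden.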